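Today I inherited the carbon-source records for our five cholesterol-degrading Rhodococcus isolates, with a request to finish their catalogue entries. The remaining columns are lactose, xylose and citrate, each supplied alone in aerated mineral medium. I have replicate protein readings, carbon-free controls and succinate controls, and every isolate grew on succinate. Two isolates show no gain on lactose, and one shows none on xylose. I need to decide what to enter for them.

Could these blanks reflect how the substrate was delivered? That would concern me with cholesterol or testosterone, where a particular strain may need cyclodextrin or tyloxapol before it grows. But although these organisms degrade a steroid, the substrates in question are simple sugars, so a steroid carrier has no job to do. The succinate controls show that the cells and medium were sound. I will subtract the carbon-free protein values as usual, enter the three blanks as "growth not detected" with the medium and incubation time, and send off the entries.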